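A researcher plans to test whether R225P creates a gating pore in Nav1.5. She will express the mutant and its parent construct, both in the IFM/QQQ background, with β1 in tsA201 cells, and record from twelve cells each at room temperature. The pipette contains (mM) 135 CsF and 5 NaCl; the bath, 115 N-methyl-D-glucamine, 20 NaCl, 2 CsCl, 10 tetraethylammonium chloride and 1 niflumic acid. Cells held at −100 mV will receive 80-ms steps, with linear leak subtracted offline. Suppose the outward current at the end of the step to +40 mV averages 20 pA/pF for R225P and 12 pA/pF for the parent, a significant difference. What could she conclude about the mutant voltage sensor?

IFM/QQQ removes fast inactivation, so the central pore keeps conducting through an 80-ms step. Nothing in these solutions fully blocks it. With sodium reversing near +35 mV, and slight caesium permeability lowering the reversal potential further, that pore carries outward current at +40 mV. Linear leak subtraction cannot remove this voltage-gated current.

She therefore cannot conclude that the mutant voltage sensor leaks. The extra 8 pA/pF could equally reflect higher expression or altered gating, including less slow inactivation. She should repeat the recordings with the central pore blocked, using tens of micromolar tetrodotoxin because Nav1.5 is relatively resistant. A mutant-specific current that persists would support a gating pore.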